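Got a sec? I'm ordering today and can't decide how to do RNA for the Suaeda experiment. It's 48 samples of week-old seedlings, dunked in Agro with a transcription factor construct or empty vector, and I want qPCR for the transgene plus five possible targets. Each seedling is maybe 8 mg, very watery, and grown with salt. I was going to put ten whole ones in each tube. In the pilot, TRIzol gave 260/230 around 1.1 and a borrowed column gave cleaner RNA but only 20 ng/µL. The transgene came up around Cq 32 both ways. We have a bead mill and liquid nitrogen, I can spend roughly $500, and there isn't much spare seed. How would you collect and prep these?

I'd order a 50-prep plant column kit with DNase. Your 20 ng/µL is enough for six genes plus references, using 200 ng per RT.

Cq 32 with both methods suggests weak transformation or residual DNA, so first run a no-RT control and a reference gene on the pilot RNA. If the reference is strong, whole seedlings may be diluting the response. In ice plant, A. tumefaciens gives expression mainly in young cotyledons, and week-old seedlings transform poorly. Suaeda may differ, so before committing your seed, compare cotyledons, hypocotyls and roots from a few seedlings dunked at three and seven days. If none is better, try vacuum infiltration.

Start with ten seedlings per pool, taking the best-expressing part, and weigh spares to check that's enough tissue. Rinse off the salt, blot well and freeze with beads within a minute or so. Mill frozen, add lysis buffer before thawing and elute in 30 µL.

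For any extra samples, TRIzol with a second 75% ethanol wash should do.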